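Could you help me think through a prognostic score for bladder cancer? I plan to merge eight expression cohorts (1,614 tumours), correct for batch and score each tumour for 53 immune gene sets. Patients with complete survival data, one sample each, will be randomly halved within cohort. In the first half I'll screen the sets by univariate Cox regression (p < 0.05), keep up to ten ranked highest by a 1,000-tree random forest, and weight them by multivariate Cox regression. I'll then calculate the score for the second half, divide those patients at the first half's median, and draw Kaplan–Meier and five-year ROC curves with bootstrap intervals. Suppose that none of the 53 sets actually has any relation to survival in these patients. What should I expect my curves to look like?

Let's start with the first half, where we test 53 sets that carry no survival information. At p < 0.05, we expect two or three to pass by chance. Immune sets are strongly correlated, so we could get a cluster of hits or none, in which case there is no score to build. The forest will rank whatever passes, and Cox regression will weight it to fit those patients.

So we are fitting noise, and the training curves will probably separate. Could that optimism reach the second half? It would need those patients' outcomes to influence the score, yet the screening, ranking, weights and cut-off all come from the first half. With one sample per patient, nobody appears on both sides. Chance associations in one half give us no advantage in the other.

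We might also worry that batch correction uses all the tumours together. However, it adjusts expression without using survival, so it cannot pass outcomes across the split. Residual cohort differences could matter if they tracked both score and survival, but correction should leave little of that, and we have supposed no such relation.

We should therefore expect two roughly equal groups in the second half, with Kaplan–Meier curves that overlap or cross, wandering more in the sparse tails, and a hazard ratio near 1. The five-year ROC curve should hug the diagonal, with an AUC near 0.5 and a bootstrap interval covering 0.5 about 95% of the time. Roughly one run in twenty will give a significant log-rank test by chance, in either direction. Your design should correctly show that the score predicts nothing.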